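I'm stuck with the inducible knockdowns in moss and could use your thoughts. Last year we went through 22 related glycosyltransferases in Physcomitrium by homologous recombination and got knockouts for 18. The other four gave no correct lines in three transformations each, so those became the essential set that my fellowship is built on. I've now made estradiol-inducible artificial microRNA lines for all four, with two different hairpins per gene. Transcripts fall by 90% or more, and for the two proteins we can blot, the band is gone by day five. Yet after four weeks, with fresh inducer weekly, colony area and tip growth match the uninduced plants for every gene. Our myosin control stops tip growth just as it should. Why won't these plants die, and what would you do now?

My best bet is that most or all four are dispensable and the targeting failed. A poor construct or awkward locus fails again in every transformation, and in a family where few genes are individually essential, such failures can outnumber the real ones. Normal growth with two strong hairpins and a working control points the same way.

A few percent of the enzyme may still suffice, even with a blank blot. To separate these, use Cas9 with two guides per gene and sequence the alleles. Healthy nulls settle it, whereas recovering only in-frame alleles suggests a real requirement. Because that involves protoplasts, follow any failures by bombarding intact protonemata or excising a floxed rescue copy with inducible Cre.

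The other possibility is a role in protoplast regeneration. Assuming you transformed protoplasts, every knockout had to rebuild a wall from nothing, whereas your knockdowns already had walls. You can test that in about two weeks while making the guides. Induce for five to seven days, make protoplasts and regenerate them on mannitol medium with your usual estradiol. Include both hairpins, uninduced lines and treated wild type. Score viability immediately, wall staining with calcofluor at one to two days, and divisions and colonies over the following week. Also induce one batch only after regeneration. If only early induction hurts, you have a stage-specific requirement.

For the fellowship, I'd describe the four as undetermined (knockouts not recovered) for now. If the nulls are healthy, knock out close paralogues together, building on your 18 lines. Either redundancy or a specific role in building a new wall would still make a strong project.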